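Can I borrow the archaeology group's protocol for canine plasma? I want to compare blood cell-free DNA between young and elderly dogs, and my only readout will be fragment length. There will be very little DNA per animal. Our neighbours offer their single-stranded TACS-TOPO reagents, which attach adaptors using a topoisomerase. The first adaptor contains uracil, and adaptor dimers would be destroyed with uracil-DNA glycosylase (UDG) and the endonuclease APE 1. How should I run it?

Fragment length is your only readout, and that settles the choice in favour of the reagents you have been offered.

Your neighbours would have a reason to avoid them when authenticating a bone. Ancient DNA carries uracils, which are damaged cytosines that read as T. In TACS-TOPO libraries of such DNA, the uracil adaptor with UDG and APE 1 removes the C-to-T signal from 3′ read ends, although the 5′ signal stays and insert size looks normal. People who need that signal use an adaptor with a baseless dSpacer residue and skip the enzymes.

Your comparison does not depend on reading a single uracil. Changing adaptors would preserve information you will not use, while giving you poorer dimer control at very low input. Dimers are adaptors joined without an insert, and they consume reads that should be measuring your dogs' DNA. With digestion, the protocol gives dimer-free libraries from tens of picograms of synthetic DNA, and it is also appropriate for sizing blood cell-free DNA.

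Work through it in this order.

1. Extract the plasma DNA and prepare it as single strands according to the standard protocol.
2. Attach the uracil-containing first adaptor.
3. Copy the sample strand and complete the remaining library construction as usual.
4. Assemble the PCR mix, adding 1 µL of UDG and 1 µL of APE 1 for every 50 µL.
5. Incubate at 37°C for 15 minutes to digest the dimers.
6. Hold at 72°C for five minutes, then denature and amplify.
7. Clean up the libraries, sequence them, map the reads to the dog genome and compare insert lengths between the age groups.

Accept the offer and keep the digestion for every animal.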